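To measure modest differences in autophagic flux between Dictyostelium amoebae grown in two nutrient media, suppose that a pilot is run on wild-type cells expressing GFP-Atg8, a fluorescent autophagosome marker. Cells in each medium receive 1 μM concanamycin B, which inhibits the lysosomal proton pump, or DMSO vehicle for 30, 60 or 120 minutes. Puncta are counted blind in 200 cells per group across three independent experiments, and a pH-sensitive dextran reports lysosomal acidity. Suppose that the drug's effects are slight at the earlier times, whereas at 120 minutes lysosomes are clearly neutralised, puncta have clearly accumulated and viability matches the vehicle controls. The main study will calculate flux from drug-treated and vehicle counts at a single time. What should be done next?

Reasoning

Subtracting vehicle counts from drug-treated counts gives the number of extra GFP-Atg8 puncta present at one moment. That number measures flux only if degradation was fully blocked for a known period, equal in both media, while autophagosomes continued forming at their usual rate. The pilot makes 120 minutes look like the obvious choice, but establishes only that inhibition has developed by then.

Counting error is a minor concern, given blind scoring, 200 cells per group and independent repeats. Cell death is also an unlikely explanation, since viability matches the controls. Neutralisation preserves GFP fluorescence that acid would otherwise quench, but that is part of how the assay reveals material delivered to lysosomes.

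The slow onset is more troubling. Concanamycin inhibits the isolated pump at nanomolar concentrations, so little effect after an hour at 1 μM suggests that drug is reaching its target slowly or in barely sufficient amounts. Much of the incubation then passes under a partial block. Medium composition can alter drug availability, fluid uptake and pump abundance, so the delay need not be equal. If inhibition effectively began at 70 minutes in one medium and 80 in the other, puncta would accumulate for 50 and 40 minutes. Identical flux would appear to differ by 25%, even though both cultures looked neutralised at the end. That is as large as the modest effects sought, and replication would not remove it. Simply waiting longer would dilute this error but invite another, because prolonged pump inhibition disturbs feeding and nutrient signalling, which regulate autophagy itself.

That wider disturbance also raises the question of what is being counted. If prolonged pump inhibition redistributes the reporter independently of autophagy, the subtraction will record that as flux, and a stronger dose might worsen it. Neither steady accumulation nor good viability would expose the error. Cells that cannot build autophagosomes would, since their counts should ignore a purely degradative block.

Logic supplies this control but not its outcome. Experiments have found that two hours of concanamycin B can already alter counts slightly in such cells, although the evidence is sparse. Wild-type accumulation therefore sets only the shortest usable exposure, while the mutant sets the longest.

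The next step is to put the same reporter into an atg1 null and compare it with wild type, using drug and vehicle in each medium at 30, 60, 90 and 120 minutes. Select a time with a reproducible wild-type rise and no meaningful mutant change, even under submaximal inhibition. Keep the dextran to check that onset matches between media. This should reliably show whether a usable window exists.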